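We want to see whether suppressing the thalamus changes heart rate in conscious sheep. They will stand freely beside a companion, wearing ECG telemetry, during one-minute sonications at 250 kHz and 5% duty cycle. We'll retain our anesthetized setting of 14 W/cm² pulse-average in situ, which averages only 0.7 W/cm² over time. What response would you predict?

Your readout responds to anything that bothers the subject, and your dose was chosen when the subject couldn't be bothered by much. Whenever those coincide, a reaction to the procedure can masquerade as its specific effect. Most awake sheep toss their heads or move abruptly at this setting, for reasons nobody has established. I would therefore suspect a rise in heart rate, which you might wrongly attribute to the thalamus.

With this sustained, low-duty pulsing, even 0.7 W/cm² on average is more than most sheep are likely to accept awake. Try about ten seconds on each animal first, lowering the intensity and retesting until it shows no disturbance. You will probably reach about 5 W/cm² pulse-average, a third of your setting. Motor suppression is still measurable there, but any cardiac effect has to be demonstrated against off-target sonication at that same individual dose.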